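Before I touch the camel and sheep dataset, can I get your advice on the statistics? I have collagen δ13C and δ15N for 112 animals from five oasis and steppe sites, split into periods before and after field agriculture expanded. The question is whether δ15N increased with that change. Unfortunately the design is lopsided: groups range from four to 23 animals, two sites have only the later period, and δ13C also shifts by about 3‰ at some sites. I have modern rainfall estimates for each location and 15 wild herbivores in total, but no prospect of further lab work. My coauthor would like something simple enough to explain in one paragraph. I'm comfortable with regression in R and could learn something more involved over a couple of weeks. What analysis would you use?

I'd use ordinary regression with site as a fixed effect, restricted to the three sites with both periods. Unequal groups are manageable, and five sites are too few to gain much from a mixed model.

1. Plot δ15N by site, period and species, counting each animal once.
2. Fit lm(d15N ~ site + species + period) and report the period effect with its 95% confidence interval. Use HC3 standard errors if spreads differ.
3. Check consistency by adding a site by period interaction and dropping each site in turn. If sites or species disagree, report them separately.
4. Add δ13C only in a secondary model, because agriculture may have changed both isotopes. A shrinking period effect suggests a link with diet, though it cannot distinguish millet from wild C4 plants. In dry steppe these can exceed C3 plants in δ15N, so a 3‰ carbon rise could bring up to about 1‰ in nitrogen without manure. Allow for that before crediting farming, but the offset doesn't hold everywhere, so check whether both isotopes rise together in your wild herbivores.
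5. Show the two later-only sites and wild herbivores descriptively. A parallel rise in wild animals would suggest environmental change.

Leave out rainfall, since site already absorbs it and modern values cannot track past climate. If many bones share contexts, add a random intercept for context.

Your coauthor could write: "We compared δ15N between periods at the three sites spanning the transition, using linear regression adjusted for site and species." That tests whether values rose at those sites, while attributing a rise to farming needs the archaeological evidence.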